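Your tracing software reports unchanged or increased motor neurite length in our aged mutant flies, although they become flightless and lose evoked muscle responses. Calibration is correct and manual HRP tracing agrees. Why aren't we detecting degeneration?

Most likely, the length is right but the synapses have failed. HRP labels neuronal membrane, including branches that no longer transmit, and flight muscle arbors in aging mutants often hold their length or grow as synapses deteriorate, possibly through compensatory sprouting. Manual tracing agrees because it measures the same thing.

- Synapses may be disassembling on surviving branches. Stain for Synapsin and postsynaptic dPak alongside HRP, and score the fraction of boutons carrying each, with thresholds fixed from young controls. Identify boutons by HRP alone, or you will miss the empty ones. Alternatively, use Brp and a glutamate receptor subunit, and count apposed sites per muscle fiber. Receptor clusters without Brp suggest presynaptic withdrawal, while thin branches lacking both may be sprouts or emptied terminals.
- Transmission may fail with the structure intact. If you evoke responses through the giant fiber, compare brain stimulation with direct thoracic stimulation of the motor neurons. A restored response places the fault upstream, while continued failure implicates the motor axon, terminal or muscle.
- The muscle may be deteriorating. Check fiber size and organization with phalloidin, especially as shrinkage inflates length per unit area.

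I would do the staining first, on about ten mutants and ten background-matched controls each when young, at the onset of flight loss and at your current age. Marker loss beyond that in aging controls supports synaptic degeneration even if the arbor grows. Score fragmentation and swellings too, checking that the tracing doesn't bridge gaps.

If synaptic markers and muscle are normal, look at release physiology or use electron microscopy. Until you find marker or structural loss, describe the phenotype as functional failure with preserved arbor length.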